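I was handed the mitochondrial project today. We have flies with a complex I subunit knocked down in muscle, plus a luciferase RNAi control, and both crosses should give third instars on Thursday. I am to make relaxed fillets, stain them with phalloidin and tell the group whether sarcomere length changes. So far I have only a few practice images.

What if the knockdowns grow less? Smaller third instars have shorter sarcomeres, so simple averages could fool me. Reports on this disagree, so I'll first plot sarcomere length against fibre length for each cross.

I'll stick to VL3, pin evenly and measure each fibre end to end. Before the main run, I'll commit to one shared range, probably 400–500 µm, then compare larval averages from qualifying fibres only.

I must also exclude Tubby carriers, whose sarcomeres are shortened, and time crawling, because sluggish muscles could lengthen theirs.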